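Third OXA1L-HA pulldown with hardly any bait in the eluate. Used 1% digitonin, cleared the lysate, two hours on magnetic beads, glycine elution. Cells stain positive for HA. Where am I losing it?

My bet is the clearing spin, since digitonin can extract OXA1L incompletely. Blot equal proportions of whole lysate, pellet, cleared lysate, flow-through, eluate and SDS-stripped beads, heating only to 37°C to avoid aggregation.

1. If it's in the pellet, use crude mitochondria at 6 to 10 g digitonin per gram of protein. Fall back on 1% dodecyl maltoside, which may lose partners.
2. If it's on the beads, glycine elution failed. Use SDS sample buffer, or HA peptide with digitonin for native complexes.
3. If it's in the flow-through, try more beads overnight, then a longer tag linker.
4. If even whole lysate is weak, add fresh protease inhibitors and check your staining against untagged cells. The tag should be C-terminal, since the presequence is cleaved.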